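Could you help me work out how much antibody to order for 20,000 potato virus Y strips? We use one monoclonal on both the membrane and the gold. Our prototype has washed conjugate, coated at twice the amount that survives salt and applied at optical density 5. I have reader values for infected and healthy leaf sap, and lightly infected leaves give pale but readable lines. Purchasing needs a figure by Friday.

Most people would multiply up the prototype, but settle the dose first. Extra antibody per particle or extra conjugate can cover capture sites, even with washed gold and a multivalent virus.

At fixed volume, cross 0.5, 1, 1.5 and 2 times the minimum stabilizing loading with optical densities (OD) spanning 0.5–8. Keep the stable condition that reads lightly infected sap best while healthy sap stays blank. Labs disagree, so check both directions: some strips favor OD 0.5, others 4–6.

Then order loading (µg/mL at OD 1) × OD × mL per strip × 20,000, plus capture antibody and losses.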